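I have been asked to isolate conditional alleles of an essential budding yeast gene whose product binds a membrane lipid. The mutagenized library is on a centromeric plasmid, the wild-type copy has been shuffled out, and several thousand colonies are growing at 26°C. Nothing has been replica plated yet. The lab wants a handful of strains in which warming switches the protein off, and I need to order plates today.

My first thought is to use 37°C as the harshest test, but that assumes heat only hurts. Heat also raises some ligands, including PI(4,5)P2, which might prop up a weakened binding site. A colony could fail at 35°C, grow at 37°C, and go in the bin. No retest would bring it back, so the extra temperature belongs in the first round.

I will order three replicas per master, for 26, 35, and 37°C. After two days I will pick everything that grows at 26°C and fails on either warm plate. Then I will spot the candidates beside wild type at 26, 30, 35, and 37°C, with a thermometer in each incubator. Any strain that recovers at 37°C gets repeated and kept if the pattern holds. Each allele's restrictive temperature will be wherever it grows worst, and I will report all four scores.

Reversal is known from only a few related alleles, so I cannot assume 35°C is better for this gene. Running both warm plates will tell me.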